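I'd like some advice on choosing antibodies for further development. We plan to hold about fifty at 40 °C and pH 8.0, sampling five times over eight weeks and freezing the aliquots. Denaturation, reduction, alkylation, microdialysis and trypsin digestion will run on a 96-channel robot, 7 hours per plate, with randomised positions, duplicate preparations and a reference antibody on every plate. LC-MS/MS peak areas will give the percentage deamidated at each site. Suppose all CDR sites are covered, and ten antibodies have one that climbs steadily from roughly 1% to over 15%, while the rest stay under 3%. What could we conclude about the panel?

A steady climb with storage time is hard to produce during preparation, because every aliquot gets the same seven hours. Denaturation and digestion can deamidate some asparagine, but your starting values limit that contribution to roughly 1% at these sites. It cannot explain a rise beyond 15%.

The robot might digest or recover peptides differently from a manual preparation. However, each percentage compares modified and unmodified versions of one sequence in one well, so general losses cancel. Microdialysis happens while the chains are still intact, giving it little opportunity to select between them. Deamidation can alter nearby cleavage or ionisation, but moving an antibody between your groups would take about a fivefold bias between forms. That is unlikely when Asp, isoAsp and missed-cleavage peptides are counted. Randomisation, duplicates and the reference would also expose position or plate effects.

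Deamidated molecules could precipitate before sampling and make an antibody look clean, but this would require removing most of them and losing over a tenth of the protein. Your soluble protein concentrations should reveal that, and nothing described suggests it.

You can conclude that about a fifth of the panel has a real CDR deamidation liability under this stress, while the other forty or so are comparatively resistant. Favour those forty on this criterion. For any of the ten that are otherwise attractive, test binding after stress and consider engineering the site. The result ranks chemical susceptibility at pH 8.0 and 40 °C, so potency loss and shelf life in formulation still need their own measurements.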